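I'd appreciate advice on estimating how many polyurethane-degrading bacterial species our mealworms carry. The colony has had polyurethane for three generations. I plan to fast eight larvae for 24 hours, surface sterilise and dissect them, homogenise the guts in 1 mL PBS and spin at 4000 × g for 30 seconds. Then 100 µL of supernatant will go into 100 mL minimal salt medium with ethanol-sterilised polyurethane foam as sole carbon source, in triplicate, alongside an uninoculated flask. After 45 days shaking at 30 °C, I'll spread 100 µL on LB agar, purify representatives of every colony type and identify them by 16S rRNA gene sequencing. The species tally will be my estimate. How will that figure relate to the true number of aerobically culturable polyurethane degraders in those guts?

To enter your tally, a species only has to be alive on day 45 and grow on LB. Plating 100 µL detects roughly ten cells per mL, so the question is whether bacteria could remain at that level without using polyurethane.

They very easily could. Each flask receives a tenth of the extract from eight guts. As a rough estimate, even 0.1 mg of usable gut material could support around a million cells per mL. Fasting reduces food residue but leaves the nutrients released from homogenised tissue. Foam additives, any residual ethanol, dead cells and products released by real degraders supply more, and spores and many starved bacteria survive for 45 days anyway. LB then revives them indiscriminately. Your uninoculated flask checks sterility but says nothing about this survival, and three generations on polyurethane will not have removed non-degraders from the gut.

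There are also losses in the other direction. The spin will remove bacteria attached to gut and foam fragments, along with some free cells. Other degraders may be outcompeted, grow poorly on LB or be merged with species that have similar colonies or 16S sequences. With a tally of perhaps a handful, missing a few matters, and there is no reason for these losses to balance the false positives.

Your figure will count the species that survive the flask and grow on LB. It will probably overstate the degraders you have recovered, and could be several even if there are none, so it is neither a minimum nor a reliable maximum for the guts. Use unspun homogenate, add inoculated flasks without foam, and make several serial transfers onto washed, thoroughly dried foam. Then test each isolate for growth above its no-foam control and for polymer breakdown, using mass loss with chemical changes or carbon dioxide release. The species that pass give you a defensible minimum.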